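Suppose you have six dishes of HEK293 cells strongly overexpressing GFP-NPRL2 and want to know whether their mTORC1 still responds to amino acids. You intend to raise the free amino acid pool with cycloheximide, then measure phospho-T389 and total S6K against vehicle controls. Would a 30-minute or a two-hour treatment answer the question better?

For any protein, rate of change = synthesis − degradation. Cycloheximide removes synthesis, so every short-lived protein declines. Tagged NPRL2, a subunit of the mTORC1 inhibitor GATOR1, can fall clearly within about 30 minutes. Whether that drives activation is unknown, but neither treatment separates amino acid buildup from inhibitor loss.

It follows that you should vary amino acids without the drug. Define R = phospho-T389 S6K / total S6K. Then R(refed) / R(starved) above one indicates recovery from starvation. Skip both treatments, and first try 50 minutes without amino acids followed by 10 minutes of refeeding, against controls kept starved.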